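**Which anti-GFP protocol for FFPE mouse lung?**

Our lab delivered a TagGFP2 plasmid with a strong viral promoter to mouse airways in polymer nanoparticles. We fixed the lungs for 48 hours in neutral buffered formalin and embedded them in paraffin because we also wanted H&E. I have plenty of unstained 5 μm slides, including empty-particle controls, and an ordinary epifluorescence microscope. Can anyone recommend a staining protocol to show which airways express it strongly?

**Best answer**

Try a slide without any antibody first. People often assume paraffin processing kills all fluorescence, but strongly expressed TagGFP2 and mScarlet can still be seen in lung handled like yours. They may be much dimmer, yet a cell holding lots of protein only needs some of it to keep working. You can know in about an hour. A staining protocol takes two days, and boiling the slides for retrieval may wipe out whatever survived.

1. Pick a treated slide and an empty-particle slide, and save the sections cut next to them.
2. Put both on a hot plate near 60°C only until the paraffin melts.
3. Remove leftover wax with two xylene baths of 3 minutes apiece.
4. Give them around 3 minutes in each of 95% ethanol, 75% ethanol and distilled water.
5. Add water-based antifade containing DAPI and a coverslip. Don't retrieve or block.
6. Locate the airways in DAPI, switch to FITC and take your pictures right away.

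Choose an exposure that almost saturates your brightest cells, and leave it unchanged for the control. You want fluorescence that fills recognisable cells and is obviously stronger than in control airways. Flip to the red filter too, because things that shine in both channels are usually autofluorescence.

If you get nothing, can't tell, or need the low expressers, stain the saved sections with an antibody that recognises TagGFP2. Don't call the delivery a failure from an unstained slide.

Be aware that this doesn't work for everyone. The evidence is qualitative, and some reporters, including zsGreen and histone-tagged eGFP, can fade badly despite strong expression. Nobody has established why labs differ. Test your setup once on a block you know is positive, imaging one section directly and immunostaining its neighbour. Similar distributions are reassuring, while lots of antibody-only cells mean direct imaging undercounts.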